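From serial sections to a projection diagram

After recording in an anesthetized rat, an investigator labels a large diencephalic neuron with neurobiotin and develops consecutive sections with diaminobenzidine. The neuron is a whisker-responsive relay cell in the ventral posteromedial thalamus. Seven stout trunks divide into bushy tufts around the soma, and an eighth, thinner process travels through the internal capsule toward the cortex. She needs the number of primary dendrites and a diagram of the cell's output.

The deciding detail is that this is a thalamic relay cell. Such neurons have a well-established layout, with a compact bush of dendrites and a single axon bound for the cortex. Once that axon is recognized, the other trunks can be scored as dendrites.

The same reasoning would be unsafe for a vasopressin magnocellular neuron in the nearby hypothalamus. There, several axon-like processes may leave the soma or proximal dendrites, and naming them by elimination can both exaggerate the dendritic tree and hide projections within the brain. Each must be judged along its whole path. Relay cells do not share that organization, so a hunt for further axonal origins is unnecessary.

The investigator should proceed conventionally. She checks at high magnification that all eight processes join the labeled cell, matches their cut ends between sections, and records seven primary dendrites. She then draws the eighth process as the axon, entering any branches in the thalamic reticular nucleus as collaterals. The diagram should follow it as far as the label permits and indicate where staining fades.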